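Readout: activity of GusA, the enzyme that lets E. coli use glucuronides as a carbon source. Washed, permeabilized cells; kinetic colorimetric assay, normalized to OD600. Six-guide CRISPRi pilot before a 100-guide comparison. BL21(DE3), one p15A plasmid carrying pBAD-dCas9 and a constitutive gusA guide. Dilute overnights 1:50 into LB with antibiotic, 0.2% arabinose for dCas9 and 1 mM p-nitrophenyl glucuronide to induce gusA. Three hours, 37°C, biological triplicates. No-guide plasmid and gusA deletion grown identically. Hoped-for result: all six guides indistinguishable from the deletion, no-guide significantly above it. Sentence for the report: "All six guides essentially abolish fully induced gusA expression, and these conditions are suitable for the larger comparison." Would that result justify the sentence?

The deletion gives me the assay floor, washing removes nitrophenol formed during growth, and a kinetic slope ignores residual colour. Enzyme inherited from the overnights should be scarce if they are uninduced. An early burst before dCas9 accumulates would make the guides look worse, so it couldn't produce false success.

What about "fully induced"? GusA belongs to a catabolite-sensitive carbon-use operon. BL21(DE3) can metabolize arabinose, and 0.2% is about 13 mM, enough to act as a carbon source and lower cAMP. I therefore suspect that the dCas9 inducer will itself suppress gusA. The no-guide culture also receives arabinose, so the comparison is matched, but nothing shows that its expression is high.

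Would significance rescue that? If the deletion reads 1, the control 4, and my resolution is 1 unit, a guide leaving a third of the activity could pass as null. Mediocre and excellent guides would look alike, defeating the 100-guide comparison.

I also notice that the inducer enters through GusB, encoded downstream of gusA. Blocking transcription should reduce uptake and could amplify a partial knockdown. That is another reason six floor-level readings needn't mean six nearly perfect guides.

So the result wouldn't justify the sentence. I could say only that all six reduced activity below detection under these conditions.

Before scaling up, I'd repeat the pilot with two changes. I'd drive dCas9 with a non-metabolized inducer, such as anhydrotetracycline on a tet promoter, and delete the repressor gene gusR so that expression depends much less on glucuronide uptake. I'd move to 100 guides once the control sits far enough above the deletion to resolve a few percent residual activity.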